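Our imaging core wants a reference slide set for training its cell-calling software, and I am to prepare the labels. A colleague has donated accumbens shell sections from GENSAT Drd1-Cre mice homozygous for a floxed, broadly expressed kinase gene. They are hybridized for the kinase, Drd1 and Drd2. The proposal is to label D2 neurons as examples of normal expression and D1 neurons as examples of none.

I cannot assume those labels. This driver can deplete a floxed transcript in most shell D2 neurons, though how widely that applies across genes is unknown. I will stain Cre-negative and germline-null sections alongside, set thresholds on them, and score blind. The null matters because permissive scoring can call about a fifth of its cells positive. For each neuron type, positive fractions give retention as (conditional − null) / (Cre-negative − null). Unless D2 comes out near one and D1 near zero, my training examples must come from the control genotypes.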